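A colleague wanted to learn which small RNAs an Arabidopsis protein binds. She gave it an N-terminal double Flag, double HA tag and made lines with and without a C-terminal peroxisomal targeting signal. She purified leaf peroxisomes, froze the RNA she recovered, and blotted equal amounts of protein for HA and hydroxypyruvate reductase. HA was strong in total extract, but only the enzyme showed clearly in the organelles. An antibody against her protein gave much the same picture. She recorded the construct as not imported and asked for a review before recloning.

A band in purified peroxisomes comes from protein that entered, survived and stayed. An HA-tagged fusion can deliver RNA efficiently and leave almost no band, even while it is plentiful in total extract. Her second antibody argues against simple tag clipping, but it cannot rule out import.

The deciding material is in her freezer. She should probe the peroxisomal RNA from both lines for a small RNA that the protein is known to bind. Import is supported if, across biological replicates, that RNA appears only in the line with the signal. Both lines must contain it in total extract and yield comparable amounts of the marker enzyme.

She should also blot the fusion separately, with more peroxisomal protein than the marker needs, choosing the amount from a loading series and reporting both loads.

If the RNA arrived, the construct should be kept. If neither RNA nor protein shows, import is unproven and the C-terminus may be buried. This behavior is documented for only two proteins, so her own cargo test must decide.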